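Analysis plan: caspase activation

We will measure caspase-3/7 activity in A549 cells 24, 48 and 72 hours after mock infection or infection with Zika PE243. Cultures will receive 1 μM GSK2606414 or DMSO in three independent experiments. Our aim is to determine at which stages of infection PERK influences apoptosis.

Every caspase measurement will be paired with blots for PERK band shift, phospho-IRE1α and total IRE1α. In this system the inhibitor also partially reduces IRE1α phosphorylation late in infection, which early or PERK-only validation overlooks. Phospho-to-total IRE1α ratios will be scaled to the same-time DMSO mock and compared between drug and vehicle.

Attribution to PERK will require blocked PERK and preserved IRE1α phosphorylation, which we expect at 24 hours. Caspase differences where both decline, expected at 48 and 72 hours, will be reported as effects of a treatment reducing phosphorylation of both sensors.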